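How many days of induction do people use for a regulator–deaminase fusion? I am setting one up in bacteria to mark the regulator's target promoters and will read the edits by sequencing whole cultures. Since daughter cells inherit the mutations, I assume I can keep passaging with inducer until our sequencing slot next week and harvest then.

A late harvest could make real targets look unedited. In one system at least, LasR–AIDΔ in Pseudomonas aeruginosa with no uracil-DNA glycosylase, bulk editing peaks near 24 h and then decreases with passaging, despite inheritance.

Assume 24 h until you have tested your own fusion. Collect pellets from three independent inductions at 12, 24, 36 and 48 h, then Sanger-sequence bulk PCR products of two or three known targets with measurable edits. Ignore dips within replicate noise. Pick the earliest time with maximal editing, and keep those pellets frozen for your slot.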